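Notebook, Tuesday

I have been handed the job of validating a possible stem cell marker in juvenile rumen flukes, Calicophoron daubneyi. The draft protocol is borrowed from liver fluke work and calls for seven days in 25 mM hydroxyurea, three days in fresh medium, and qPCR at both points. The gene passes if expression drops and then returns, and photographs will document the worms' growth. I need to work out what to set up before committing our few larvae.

First I must test whether proliferation restarts, using a 24-hour EdU pulse at the end of treatment and of washout, with age-matched controls. Photographs cannot tell me, because Fasciola on this regimen can resume growing while labelled nuclei stay scarce. That evidence is slim and may not apply to my species. If labelling stays low, I should expect a true marker to stay low too, and our pass rule would wrongly reject it. I will require a rebound only once I have a dose after which labelling demonstrably returns.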